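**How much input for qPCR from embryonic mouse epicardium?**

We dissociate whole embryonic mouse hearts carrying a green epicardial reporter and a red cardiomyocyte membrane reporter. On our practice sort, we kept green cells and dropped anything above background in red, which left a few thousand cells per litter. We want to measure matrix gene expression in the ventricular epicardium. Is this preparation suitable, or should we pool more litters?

A few thousand cells can support low-input qPCR, but check what your red cutoff removes before scaling up. In larval zebrafish, some tcf21-positive cells on the ventricle are weakly positive for myl7:mCherry-CAAX. Dropping them depletes ventricular epicardium and probably inflates the outflow tract contribution. Pooling would preserve such a bias. The evidence is narrow and does not establish that mice behave this way, so test your line.

Use nonfluorescent and single-color hearts to set thresholds, then inspect red intensity in all live green singlets. Most importantly, examine age-matched hearts by confocal microscopy with enough sensitivity for faint red. In individual optical planes, distinguish surface cells from underlying muscle and count where the double-positive cells occur.

If they belong to the ventricular epicardium, keep them, either in the main tube or separately. Check that their frequency on the sorter roughly agrees with imaging and that sarcomeric transcripts are low relative to red-only cardiomyocytes. If the epicardium has no red signal, your cutoff is fine. Since your question is ventricular, also dissect out the ventricles before digestion.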